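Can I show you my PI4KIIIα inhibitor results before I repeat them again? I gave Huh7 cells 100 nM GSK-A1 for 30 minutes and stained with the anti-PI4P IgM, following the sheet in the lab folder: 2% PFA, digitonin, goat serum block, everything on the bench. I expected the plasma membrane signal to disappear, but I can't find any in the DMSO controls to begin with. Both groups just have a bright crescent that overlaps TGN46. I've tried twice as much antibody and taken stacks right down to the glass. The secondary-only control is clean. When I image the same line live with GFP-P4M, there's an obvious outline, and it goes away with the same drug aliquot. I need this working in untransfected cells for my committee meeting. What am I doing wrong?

Your technique is probably fine. That sheet describes a Golgi staining protocol, which preserves plasma membrane PI4P poorly, so more antibody won't help. The crescent survives GSK-A1 because other PI4 kinases supply it.

Fix in 4% PFA plus 0.2% glutaraldehyde for 15 minutes at room temperature, then quench with 50 mM ammonium chloride. Move onto ice and block for 45 minutes in PIPES-buffered saline, pH 6.8, with 5% goat serum and 0.5% saponin. Apply antibodies in 0.1% saponin, wash, and postfix in cold 2% PFA for 10 minutes. Keep every wash ice-cold, since brief warming can lose the signal.

Pilot DMSO, GSK-A1 and secondary-only coverslips. Expect a drug-sensitive outline and little or no Golgi signal. Keep your existing images for the committee, as they show the Golgi pool is spared. If you later need both pools in one cell, try purified, dye-labelled SNAP-P4C, which stains both in 0.5% saponin on ice after warm PFA/glutaraldehyde fixation.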